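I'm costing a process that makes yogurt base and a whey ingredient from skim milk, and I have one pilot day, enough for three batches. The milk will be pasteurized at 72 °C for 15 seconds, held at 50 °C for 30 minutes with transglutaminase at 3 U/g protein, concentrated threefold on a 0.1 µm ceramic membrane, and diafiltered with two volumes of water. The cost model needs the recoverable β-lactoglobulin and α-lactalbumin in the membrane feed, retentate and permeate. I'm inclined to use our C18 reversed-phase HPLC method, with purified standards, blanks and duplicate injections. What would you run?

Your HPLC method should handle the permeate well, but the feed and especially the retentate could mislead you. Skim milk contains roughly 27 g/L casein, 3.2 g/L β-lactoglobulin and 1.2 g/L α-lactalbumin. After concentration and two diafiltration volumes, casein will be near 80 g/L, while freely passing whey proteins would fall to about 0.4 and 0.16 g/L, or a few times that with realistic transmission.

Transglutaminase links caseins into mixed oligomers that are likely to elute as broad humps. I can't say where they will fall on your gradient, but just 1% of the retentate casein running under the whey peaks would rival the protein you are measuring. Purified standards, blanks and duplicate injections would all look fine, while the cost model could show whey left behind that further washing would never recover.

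The same overlap could conceal whey protein that the enzyme has linked, making the feed look richer than it is. Acid precipitation should clear most of the casein, but how would you know that what remains under each peak is monomer? Small linked products may stay soluble, and retention time alone can't identify them. Crosslinking does reliably increase molecular mass, so the check should separate by size, with enough resolution to distinguish whey proteins from leftover casein. SDS-PAGE does that.

I'd run all three batches and sample every stream, along with an enzyme-free portion of milk held at the same temperatures. Dilute by weight, about fivefold for retentate, then promptly bring each sample to pH 4.6 and centrifuge. Run the supernatants on a non-reducing gradient gel beside a dilution series of your standards, and measure both monomer bands within the linear range. Put those concentrations into the cost model, and use the more precise C18 numbers only where the gel supports them.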